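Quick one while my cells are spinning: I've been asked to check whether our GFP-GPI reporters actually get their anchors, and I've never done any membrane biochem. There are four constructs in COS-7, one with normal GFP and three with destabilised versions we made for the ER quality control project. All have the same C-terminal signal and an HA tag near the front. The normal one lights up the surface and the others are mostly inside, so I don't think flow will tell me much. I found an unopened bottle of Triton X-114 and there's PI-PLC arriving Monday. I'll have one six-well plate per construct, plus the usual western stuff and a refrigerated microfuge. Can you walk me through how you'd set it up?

Split each lysate with X-114, with and without PI-PLC, and blot for HA. Anchored protein leaves the detergent phase after digestion, though the aqueous gain can look smaller.

Before Monday, precondense the X-114: dissolve it to 2% in cold TBS, separate overnight at 30°C, and discard the top layer. Do this three times, leaving a roughly 11% stock.

Pool three PBS-washed wells per construct in 600 µl cold TBS with 1% X-114 and protease inhibitors. After 30 minutes on ice, spin at 16,000 g for 10 minutes at 4°C, keeping the pellet and some input. Halve the supernatant, add 0.5 U/ml PI-PLC to one half, and incubate both for an hour at 37°C, mixing occasionally. Spin for 3 minutes at room temperature, since cold remixes the phases. The oily bottom drop is detergent. Re-extract each phase once, acetone precipitate, and load equal proportions, including the pellet. Normal GFP is your positive control.

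Destabilised versions may aggregate and look unanchored, probably because the lipid gets buried. If they're partly aqueous without enzyme, lyse the remaining wells and denature before splitting, alongside normal GFP. Mix 120 µl lysate with 120 µl 6 M guanidine for 45 minutes at room temperature, add 1.15 ml cold 0.4% X-114, then warm and spin. Remove all the top layer, since even this diluted guanidine can block PI-PLC. Dilute the drop twelvefold in cold 0.1% X-114 and digest as above. If normal GFP won't shift, wash again. For pelleted material, boil in 1% SDS with DTT, dilute twentyfold into 2% X-114, and repeat the assay.

Detergent signal that won't shift when the control does could mean an uncleaved anchor signal or a PI-PLC-resistant anchor. Tritiated ethanolamine labelling followed by HA immunoprecipitation distinguishes them.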